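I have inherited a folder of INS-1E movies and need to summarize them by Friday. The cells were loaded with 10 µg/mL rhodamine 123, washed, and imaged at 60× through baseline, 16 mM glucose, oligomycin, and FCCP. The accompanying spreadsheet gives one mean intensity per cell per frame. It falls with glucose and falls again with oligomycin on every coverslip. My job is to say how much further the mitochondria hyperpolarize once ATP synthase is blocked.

What catches my eye is an oligomycin step averaged over entire cells at a quenching dye load. That average reports potential only if mitochondrial brightness holds constant, and oligomycin can dim the mitochondria themselves. They supply at least ten times more light than the cytosol, so a 5% dimming could look like losing half the cytosolic dye. It would also repeat on every coverslip.

I need the cytosolic signal alone, and the nucleus tracks it. I will spatially high-pass filter each movie to isolate mitochondria, make a maximum projection over time, and draw nuclear regions they never enter. Then I will measure those regions in the unfiltered frames, subtract background, and divide by baseline. FCCP should raise that signal.

Beside it I will plot the filtered mitochondrial intensity and the spreadsheet values. If both drop after oligomycin while the nucleus holds level, I have no evidence of extra hyperpolarization. If the nucleus drops too, I can report a response, though only semiquantitatively. Millivolts would take a separate, calibrated experiment with nonquenching TMRM.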